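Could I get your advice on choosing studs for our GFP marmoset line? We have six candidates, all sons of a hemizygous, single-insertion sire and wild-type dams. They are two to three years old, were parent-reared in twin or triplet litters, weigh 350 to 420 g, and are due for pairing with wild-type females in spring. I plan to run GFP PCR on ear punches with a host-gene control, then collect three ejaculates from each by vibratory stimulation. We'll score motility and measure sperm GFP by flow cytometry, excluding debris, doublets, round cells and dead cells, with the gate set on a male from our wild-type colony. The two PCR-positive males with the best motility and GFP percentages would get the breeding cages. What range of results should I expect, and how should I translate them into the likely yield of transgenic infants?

Each son had a one-in-two chance of inheriting the insertion, so expect about three carriers, with roughly an 11% chance of fewer than two. A true hemizygote should transmit it to about half his offspring.

Your ear PCR could overcount carriers, though. Marmoset littermates share placental circulation and retain each other's blood-forming cells, so a noncarrier with a transgenic twin can test positive through leukocytes in the punch. The host-gene control cannot distinguish that from inheritance. Such a male would probably transmit rarely or never, although I am less sure how much a twin can contribute to the germline.

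Flow cytometry may not resolve this. Your exclusions and wild-type gate handle contaminating cells and autofluorescence well, but fluorescence does not identify which sperm carry the gene. Developing spermatids share products through cytoplasmic bridges, so nearly all of a hemizygote's sperm could glow while only half carry GFP. Conversely, weak expression and loss of cytoplasm could leave a true carrier looking as negative as a chimeric brother. Readings could therefore span almost zero to almost 100%, and ranking by them risks selecting for protein retention with no gain in transmission.

I would replace the GFP percentage ranking with digital PCR on sperm purified from the ejaculates you are already collecting, measuring GFP against a single-copy autosomal gene. For a one-copy insertion, expect a ratio near 0.5 in true carriers and near zero in males with blood chimerism alone. Pair the two confirmed carriers with the best motility, and budget for half their infants to inherit the transgene. That averages one per twin litter, with about a quarter of twin litters containing none.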